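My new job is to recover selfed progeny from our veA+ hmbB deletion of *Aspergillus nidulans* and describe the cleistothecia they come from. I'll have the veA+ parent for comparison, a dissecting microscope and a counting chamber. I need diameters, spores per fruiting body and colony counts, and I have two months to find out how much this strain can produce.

The choice that matters most comes when I pour. By habit I'd use ordinary plates and tape them, but this deletion would give me only barren or miniature cleistothecia with few spores. Just omitting the tape wouldn't cure that. I'd underestimate attainable diameter about twofold and spore content at least tenfold, and the parent would fruit happily beside it. Deep agar together with an unsealed lid lets a few reach normal size.

First, I'll measure 40–45 mL of complete medium into each 9 cm dish, for the parent as well as the mutant. I'll inoculate sparsely enough to leave free colony edges.

Second, the plates go into darkness at 37 °C, lids on and unsealed from start to finish. I'll label the stack so that nobody helpfully tapes it.

Third, I'll work around the perimeter under the microscope, since that is where the normal-sized ones form. I'll record their diameters and spore counts apart from those of the miniatures, because one average would hide them.

Fourth, I mustn't use the whole two months for ripening. Spore numbers climb with age in this strain, but viability drops, and by six weeks I should expect nothing alive. Two to four weeks is the window to try, though the best point isn't pinned down. Even then I can count on no more than roughly ten live spores per cleistothecium.

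Fifth, I need to measure viability, however good the fruiting bodies look. I'll clean off conidia, crush, pool if necessary, and plate thousands of counted ascospores. Colonies divided by spores plated gives the viable fraction. Every entry gets its agar volume, closure, age and position.

Partial oxygen restriction could explain the benefit, but so could extra water and nutrients, and success on these plates won't tell me which. I don't need that answer to start. I'll pour deep plates tomorrow and book harvests for days 14, 21 and 28.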